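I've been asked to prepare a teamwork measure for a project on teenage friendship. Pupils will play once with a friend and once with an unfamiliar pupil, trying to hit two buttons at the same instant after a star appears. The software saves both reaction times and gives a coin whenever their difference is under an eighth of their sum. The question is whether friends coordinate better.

I can't just count coins. Adult couples often win by racing, and dawdling loosens the criterion. Labs get differing results, and these are teenagers, so I need pilot reaction times and raw gaps first.

If many race and often win, I'll try tightening the fast end. In the allowance only, I'll replace each time t under 1.6 seconds with (exp(t) − 1)/2.5. I'll tell pupils that hurrying makes winning harder and keep the formula private. That may not change their play, so I'll pilot it again. Otherwise I'll keep the scoring and report times and gaps beside coins.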